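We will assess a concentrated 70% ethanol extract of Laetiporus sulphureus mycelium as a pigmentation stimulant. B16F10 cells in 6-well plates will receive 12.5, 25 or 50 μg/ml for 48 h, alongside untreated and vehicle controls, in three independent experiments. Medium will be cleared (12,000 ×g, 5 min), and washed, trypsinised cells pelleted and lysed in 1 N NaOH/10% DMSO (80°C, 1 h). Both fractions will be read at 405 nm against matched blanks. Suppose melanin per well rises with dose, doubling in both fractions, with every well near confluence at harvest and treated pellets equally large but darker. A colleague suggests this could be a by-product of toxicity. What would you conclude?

Your colleague's idea is worth following from the cell's side. A B16F10 cell sits in the extract for two days, during which it would normally divide two or three times. If badly injured, it would stop dividing, round up and detach, or rupture and spill its pigment. That could darken the medium, and dividing by a shrinking cell count could inflate melanin per cell.

Your cells don't appear to have lived that history. They reached near confluence, stayed attached through washing and gave equally large pellets. You are also measuring per well, so there is no shrinking denominator. Leakage would move pigment from cells to medium, whereas yours doubles in both, meaning that more was made. Confluence could conceal a modest growth delay, and mild stress can itself promote melanogenesis, but that would still be real pigment production. The few minutes in trypsin and the centrifuge are too short to change the accumulated melanin much, and hot alkali then ends the cell's activity and dissolves its pigment.

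The cell is also bathed in whatever colour the extract carries, and Laetiporus makes yellow-orange pigments that can absorb at 405 nm. Blanks matched for extract concentration deal with this in the medium. To explain the pellet result, enough colour would have to survive washing and hot alkali to equal the cells' entire baseline signal. That is unlikely at 50 μg/ml or less, particularly if the pellets are turning brown-black.

I would conclude that the extract stimulates melanin production in B16F10 cells in a dose-dependent way, roughly doubling it, and that toxicity is an unlikely explanation. A viable cell count at harvest would put a number on that, but I wouldn't expect it to change the reading. The mechanism, and whether normal melanocytes respond similarly, remain separate questions.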